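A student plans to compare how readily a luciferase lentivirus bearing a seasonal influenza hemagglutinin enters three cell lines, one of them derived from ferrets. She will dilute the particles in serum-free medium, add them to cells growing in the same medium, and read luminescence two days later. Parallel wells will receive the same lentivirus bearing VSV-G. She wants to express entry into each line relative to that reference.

**1. When would VSV-G be a doubtful reference?**

It needs checking when test sera are present. Sera from influenza-infected ferrets reportedly inhibit VSV-G lentivirus while sparing particles with the RdPro envelope. Dividing by an inhibited reference exaggerates the test virus's infectivity.

**2. Does that concern apply here?**

No. The reported inhibition involves serum, and these wells contain none. Using cells from a ferret does not expose the particles to ferret serum.

**3. How should she proceed?**

She should keep VSV-G and divide each line's hemagglutinin signal by its VSV-G signal, as planned.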